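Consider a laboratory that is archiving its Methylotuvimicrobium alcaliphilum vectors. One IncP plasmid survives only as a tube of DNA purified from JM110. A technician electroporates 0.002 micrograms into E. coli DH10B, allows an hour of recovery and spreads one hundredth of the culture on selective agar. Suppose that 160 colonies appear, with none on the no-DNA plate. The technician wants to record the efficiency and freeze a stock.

The effect of a plasmid's methylation on colony counts depends on the cell receiving it. When that cell is M. alcaliphilum, DNA should come from Dam⁺ Dcm⁺ E. coli, because preparations lacking Dcm marks, including those from JM110, may produce no transformants. The wild type's resident plasmid may pose a separate barrier to IncP vectors, whether they arrive by pulse or by mating. Both cautions rest on limited evidence.

In this example, however, the cells in the cuvette are DH10B. This cloning strain readily accepts unmethylated DNA and does not carry the methanotroph's plasmid. There is no reason to remake the preparation, and the ordinary calculation applies:

Efficiency = colonies / (micrograms of DNA × fraction plated).

Substitution gives 160 / (0.002 × 0.01), or 8 × 10⁶ transformants per microgram. The technician should record this as an efficiency for DH10B, streak a colony, verify its plasmid and freeze the culture in glycerol. Plasmid later purified from that stock will carry both Dam and Dcm marks.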